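Is a sample still the same after a treatment that everyone gives it? Serum for cell culture is customarily heated to 56°C. It still feeds cells, but less of the signalling protein Wnt3a ends up bound to the serum carrier afamin. Heating probably damages the carrier, since adding purified afamin restores the complex. A habitual step can thus remove one function and spare the rest.

**Exercise**

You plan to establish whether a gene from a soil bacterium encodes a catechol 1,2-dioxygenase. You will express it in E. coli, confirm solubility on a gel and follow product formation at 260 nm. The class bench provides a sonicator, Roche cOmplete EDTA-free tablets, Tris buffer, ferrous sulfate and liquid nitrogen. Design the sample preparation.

**Solution**

Some of these supplies are used from habit, on the assumption that they leave function untouched. Proteins differ in what they tolerate, however. The lysate corresponds to the serum, freezing to heating, and the enzyme to afamin. A strong band with no activity could then make a correct annotation look wrong.

Freezing does inactivate one yeast catechol dioxygenase. The inhibitor tablets also cut its activity to roughly 6%, an unexplained effect that the serum case couldn't predict. Suspect both in the bacterial enzyme. Unlike adding afamin, adding iron is no established rescue, so rely on omission.

Split a fresh pellet and lyse it cold, with and without tablets, avoiding EDTA. Assay promptly, unfrozen, using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. Add cocktail to some inhibitor-free lysate too, matching dose and exposure. If activity appears without it and drops with it, score the gene functional. Turn to iron loading only if the untreated lysate also fails.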